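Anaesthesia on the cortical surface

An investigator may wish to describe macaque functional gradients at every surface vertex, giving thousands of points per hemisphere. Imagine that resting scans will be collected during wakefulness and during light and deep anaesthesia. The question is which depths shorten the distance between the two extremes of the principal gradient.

One embedding cannot settle a negative answer. With roughly 80 macaque regions, cosine similarity or retaining more connections makes additional anaesthetic contrasts significant, whereas alpha leaves conclusions alone. Whether vertices behave similarly remains open, so test all three.

Designate the defaults (normalized angle, 10% density, alpha 0.5) as primary. Then change one setting at a time: the kernel to cosine, density to 50% and 90%, and alpha to 0.1 and 0.9. Before calling any version more sensitive, compare state differences divided by between-scan standard deviation in low-motion, well-connected scans. Present all six versions together.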